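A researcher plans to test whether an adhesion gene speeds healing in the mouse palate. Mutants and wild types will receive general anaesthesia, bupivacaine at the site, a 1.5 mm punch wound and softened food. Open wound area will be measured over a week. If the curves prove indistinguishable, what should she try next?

Her reference tissue is also medicated tissue. Wherever a control procedure imitates the effect being sought, the measured contrast shrinks. Thus merely pipetting buffer onto sensitised neurons can activate them, raising the threshold against which drug responses are counted.

Here the injection might make wild types heal like mutants, so that a useful gene appears idle. In skin, bupivacaine given to both genotypes can retard closure for days and conceal their difference without shifting the final closure day. That finding is inconsistent across laboratories, and its extension to the palate needs testing.

Before adding replicates or abandoning the gene, she should randomise each genotype to bupivacaine or saline, with other analgesia agreed with veterinary staff. She should analyse the early days separately. If masking is responsible, saline should speed the wild types and open a gap.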